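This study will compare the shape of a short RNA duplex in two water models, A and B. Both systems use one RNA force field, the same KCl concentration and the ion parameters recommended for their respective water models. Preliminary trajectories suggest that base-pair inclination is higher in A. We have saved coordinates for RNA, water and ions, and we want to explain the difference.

Changing water also changed the ion parameters, which can alter binding at equal salt concentration. Correlating water bridges with inclination cannot separate these causes.

1. We will run replicates of all four water and ion combinations for about a microsecond each, matching box size and ion numbers. Mismatched pairs serve only as diagnostic controls.
2. We will average inclination, I(water, ions), excluding two base pairs at each end.
3. We will calculate the ion effect as [I(A,A) − I(A,B) + I(B,A) − I(B,B)]/2. Subtracting it from I(A,A) − I(B,B) gives the water effect. Swaps that disagree beyond replicate noise indicate an interaction.
4. We will count cations by distance to the nearest RNA atom, cutting at the distribution's minima, near 3.5 and 6.3 Å.

We will credit the ions if binding and inclination both follow the ion set. For SPC/E versus TIP3P, ions are the likely main cause, because the SPC/E set puts more K⁺ at phosphates and in the major groove. Evidence is limited, so our own swaps will decide.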